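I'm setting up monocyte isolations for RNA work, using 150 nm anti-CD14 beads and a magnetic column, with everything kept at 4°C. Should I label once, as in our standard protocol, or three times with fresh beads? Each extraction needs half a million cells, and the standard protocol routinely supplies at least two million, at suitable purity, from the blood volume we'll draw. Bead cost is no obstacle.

You might fear that labelling will change transcription, but working cold throughout keeps that small.

Any single helping of a reagent invites the question of whether its active portion will give out before the target is covered. Nanobeads can indeed level off at about half of a cell's capacity, perhaps because only a minority bind well. That matters when the aim is to fill the surface or measure what it holds.

Your cells only need enough beads to stay on the column, and you already recover four times the number required. Heavier loading would solve no problem, and would add over an hour of handling. Use the single incubation at your standard dose, wash, run the column, and lyse the eluted monocytes promptly.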